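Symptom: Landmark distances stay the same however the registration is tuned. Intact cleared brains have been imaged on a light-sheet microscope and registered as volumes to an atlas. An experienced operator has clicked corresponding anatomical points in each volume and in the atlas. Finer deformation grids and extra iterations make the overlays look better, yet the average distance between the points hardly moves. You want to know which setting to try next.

Likely cause: The score may mostly measure the operator. Manual placement error can be several times the registration error, hiding real improvements. Close agreement between repeated clicks does not exclude this, because people can return reliably to the wrong place.

Test: Pause tuning and create a volume with a known answer. Rotate, shift and warp the atlas using deformations from your own registrations, change its contrast, and keep the exact mapping back, G. Register it as usual to get T. Ask the operator to find about 20 atlas landmarks in the unregistered copy without seeing transforms or results. For each landmark a, with true location s and click h, compute operator error |G(h) − a|, registration error |T(s) − G(s)| and combined error |T(h) − a|. Convert to physical units and report them separately.

Interpretation: If real distances resemble operator error, these clicks probably cannot distinguish your settings. If they are far larger, look for misalignment or ambiguous anatomy. Expect real brains to register less accurately than a warped copy of the atlas.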